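Lysozyme, added to whole bacteria to digest their walls, can leave a purification full of wall-binding proteins. My reading suggests that buried wall probably escapes the enzyme, and that digesting after breaking the cells works better. The general point, for me, is that adding an agent doesn't ensure that it meets its target.

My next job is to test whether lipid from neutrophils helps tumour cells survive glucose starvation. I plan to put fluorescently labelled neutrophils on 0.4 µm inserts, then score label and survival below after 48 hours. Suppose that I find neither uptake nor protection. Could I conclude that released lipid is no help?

I too would be assuming passage across a barrier, and an agent held back looks just like one that does nothing. My membrane is the bacterial envelope, and my lipid the enzyme. I could dismiss a real nutrient source that the tumour cells never received.

So no. These inserts can miss transfer that conditioned medium shows, possibly by trapping large vesicles or droplets. I needn't break anything open, only add a route with no membrane. I'll pair the inserts with fresh, unfiltered 24-hour medium, cleared at 300 × g for five minutes with the floating lipid kept, and match glucose across groups. Uptake from that medium alone would hint at a large carrier, and I'll judge survival where lipid demonstrably arrives.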